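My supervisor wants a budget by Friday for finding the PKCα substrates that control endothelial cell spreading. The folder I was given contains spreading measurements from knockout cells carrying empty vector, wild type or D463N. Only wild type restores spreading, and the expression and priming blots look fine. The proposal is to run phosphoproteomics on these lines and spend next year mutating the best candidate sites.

That whole year assumes spreading needs a substrate, and the assumption hangs on one mutant. Phosphoproteomics would give me a list either way. Good priming doesn't reassure me, because D463N's ATP binding is over 1,000-fold weaker than wild type's and its cellular behavior is off. D463H has no more activity, loses only about 100-fold in affinity, and acts like wild type or more strongly. Comparing the two is therefore my first expense. A lysine mutant could just add a priming problem.

Next I want ATP and ADP affinities for our own preparations. Nucleotides stabilize both mutants, so one thermal shift won't settle it. I'll book thermophoresis with labeled full-length protein at 50–100 nM, 10 mM MgCl₂, and nucleotide halved stepwise from millimolar concentrations. A curve with no plateau gives me only a minimum Kd.

Would the difference matter inside cells? Ignoring ADP, the bound fraction is [ATP]/([ATP] + Kd). At 2 mM ATP, a Kd of 0.5 mM gives 80%, and 5 mM gives 29%. That makes occupancy plausible as a cause, without proving it.

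Other labs don't all agree, and the cell work is mostly glioma overexpression, so I must check our endothelial cells. I'll give 500 nM PMA for 0, 4 and 24 hours and follow dephosphorylation, degradation and partitioning in 1% Triton X-100. Whichever mutant follows wild type counts most. Then I'll repeat spreading with both mutants, wild type and vector, matching PKCα levels.

If either mutant rescues, I'll propose looking for binding partners, after checking at endogenous expression that D463H isn't overshooting and bypassing the usual route. If both fail and one is regulated normally, I'll try acute inhibition, allowing for the conformational effects of ATP competitors. Agreement would justify the substrate search.

Friday's budget will make that search conditional, because D463N's failure could reflect either lost catalysis or altered conformation.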